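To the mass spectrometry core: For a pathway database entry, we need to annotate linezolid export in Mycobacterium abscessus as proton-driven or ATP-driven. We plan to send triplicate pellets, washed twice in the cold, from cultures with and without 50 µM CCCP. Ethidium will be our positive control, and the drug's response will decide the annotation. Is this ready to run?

Thanks for the details. Your design assigns a category by elimination, with a stand-in compound vouching for the test. Stand-ins can respond when the real compound doesn't, so the leftover category can win by default.

That is a known problem for this pair. CCCP can raise ethidium without raising linezolid, although genetics implicates a member of the proton-driven MmpL family. The discrepancy is unexplained, and your database could acquire an unsupported "ATP-driven" label.

Please revise the submission around candidate transporter knockdowns. Send depleted, undepleted and non-targeting samples, each exposed to 20 µM linezolid for four hours, both live and after fixation (4% paraformaldehyde, one hour). Include knockdowns complemented with active and inactive protein. Annotate a probable exporter, under its own family, if depletion raises linezolid only in live cells and only the active protein reverses the rise.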